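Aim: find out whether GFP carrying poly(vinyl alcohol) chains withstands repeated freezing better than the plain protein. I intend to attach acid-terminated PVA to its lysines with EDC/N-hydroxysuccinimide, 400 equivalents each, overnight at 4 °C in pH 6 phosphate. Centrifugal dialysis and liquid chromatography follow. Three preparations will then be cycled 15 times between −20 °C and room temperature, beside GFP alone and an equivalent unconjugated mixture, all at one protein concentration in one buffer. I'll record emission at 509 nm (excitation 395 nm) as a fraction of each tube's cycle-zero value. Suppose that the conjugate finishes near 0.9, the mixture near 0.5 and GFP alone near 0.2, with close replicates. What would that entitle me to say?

Let's ask what differs between our tubes besides the polymer. Coupling might dim or unfold some GFP before freezing, but we divide each tube by its own starting value, so a fixed loss of brightness cancels. To fake protection, dark protein would have to recover during cycling and replace about 70% of the starting signal. Repeated freezing is unlikely to do that, and our raw starting readings would reveal such heavy dimming.

Next, only the conjugate meets EDC and the subsequent purification. EDC can also modify or crosslink GFP's own carboxyl groups, which might alter stability. Could that explain everything? It seems unlikely, since free PVA already lifts retention from 0.2 to 0.5, consistent with its known inhibition of ice recrystallization. It could contribute to the remaining gap, so we would want GFP given EDC/NHS and the same purification, then mixed with free PVA, before crediting that gap entirely to tethering.

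We can therefore say that the PVA conjugate withstands these 15 cycles much better than plain GFP, retaining about 90% of its fluorescence against 20%, and also outperforms the equivalent mixture at 50%. That answers our question for this buffer and concentration, although it does not establish the mechanism or show that conjugation preserves initial brightness.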